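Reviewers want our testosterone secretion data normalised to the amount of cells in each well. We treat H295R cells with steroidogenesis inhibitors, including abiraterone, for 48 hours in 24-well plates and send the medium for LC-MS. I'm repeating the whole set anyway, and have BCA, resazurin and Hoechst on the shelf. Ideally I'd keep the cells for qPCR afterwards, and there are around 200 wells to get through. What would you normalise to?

I'd normalise to Hoechst nuclear counts from the same wells, provided you have an automated imager. That measures cell number directly and leaves the cells available for qPCR. BCA uses up the cells. Resazurin is easier, but abiraterone acetate can increase dye reduction per cell in steroid-starved prostate cancer monolayers. I don't know whether H295R respond the same way, but if so, you would overestimate cell number and exaggerate the fall in testosterone.

Collect and freeze the medium first. Add Hoechst 33342 at about 1 µg/mL in warm medium for 15 to 20 minutes, image 9 to 16 fixed positions per well at 10x, then rinse and lyse straight into RNA buffer. Stagger the eight or nine plates so that each waits the same time. Report testosterone amount per 100,000 cells over 48 hours, and show the counts too, so reviewers can see any toxicity.

Try a spare plate first, with a cell dilution series and stained versus unstained wells for qPCR. H295R cells clump, so if nuclei won't separate, use background-subtracted total Hoechst intensity, provided it is linear with cell number.

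Without an imager, I'd run BCA on identically seeded and treated sister plates, since total protein is widely accepted and RNA lysis buffers interfere with BCA. Resazurin for about an hour after collecting the medium is a reasonable same-well fallback, but only once you've shown that it tracks DNA or cell counts across the doses of each inhibitor. Clean cell-free blanks and a linear curve from untreated cells won't reveal a change in reduction per cell.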